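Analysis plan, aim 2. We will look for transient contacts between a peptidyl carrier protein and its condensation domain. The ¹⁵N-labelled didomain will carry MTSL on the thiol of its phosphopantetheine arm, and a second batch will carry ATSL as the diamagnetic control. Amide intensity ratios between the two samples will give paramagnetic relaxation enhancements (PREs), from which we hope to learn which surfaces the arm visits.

The control needs changing. On the arm of the carrier protein mACP9, ATSL doubles several amide peaks, including those with the strongest PREs, despite giving one species by mass spectrometry. Whether or not arm docking is responsible, ascorbate-reduced MTSL gives single, holo-like peaks there. Our didomain might share the problem, so we will finish all paramagnetic measurements, add fivefold ascorbic acid, incubate for two hours at 25 °C, and confirm pH and complete recovery. This same sample will be our reference, provided its HSQC shows single, full-strength peaks near those of the probe-free didomain.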